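Expansion microscopy makes tiny structures measurable by swelling them in a gel. The gel's enlargement ought to predict their new spacing, but a trypanosome's surface microtubules lie farther apart than calculated, probably because expansion depends on composition.

Viral gene delivery has its own yardstick, a dose suited to reaching many cells. A modest dose by that measure gives newborn mice dozens of brain vessel lesions when only a few are wanted, probably because rare events suffice to start them. In each case, a figure suited to one target misdescribes another.

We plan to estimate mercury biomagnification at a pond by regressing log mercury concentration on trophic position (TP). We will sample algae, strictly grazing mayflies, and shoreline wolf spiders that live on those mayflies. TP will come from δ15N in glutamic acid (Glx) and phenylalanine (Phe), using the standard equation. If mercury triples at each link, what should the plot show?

Our counterpart to the gel factor and the dose is the 7.6‰ by which ordinary consumers widen the Glx−Phe difference. Applied throughout, it should place algae at 1 and mayflies at 2, but spiders near 2.25. Their tripling of mercury would be squeezed into a quarter of a level, exaggerating the slope.

Spiders appear to add only about 1.9‰, and so lose 0.75 of a level unless their step is entered separately.

1. Score mayflies as TP = 1 + (δ15N_Glx − δ15N_Phe − 3.4)/7.64, where 3.4‰ is the algal baseline.
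2. Score spiders as TP = 2 + (δ15N_Glx − δ15N_Phe − 3.4 − 1.89)/7.64.
3. Include a standard deviation of 1.39‰ for the thinly supported spider constant when propagating errors.
4. Confirm that spiders sit about one level above mayflies before fitting the slope.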